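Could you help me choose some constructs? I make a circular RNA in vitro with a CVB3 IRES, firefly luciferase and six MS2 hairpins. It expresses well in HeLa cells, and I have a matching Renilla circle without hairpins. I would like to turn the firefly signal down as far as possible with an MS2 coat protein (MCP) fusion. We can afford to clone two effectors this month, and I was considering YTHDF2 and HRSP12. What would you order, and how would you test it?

I would order MCP-CNOT7 and MCP-DCP1A. A deadenylase and a decapping cofactor sound useless against an RNA without ends, but tethering either can remove more than nine tenths of a synthetic circle's protein output. From YTHDF2, expect nearer four tenths, with the caution that this applies to circles backspliced in cells. Do not swap DCP2 for DCP1A on the grounds that it is the real enzyme, because repression does not follow catalytic function.

Treat your circles with RNase R and inspect them on a gel. Plate 20,000 cells per well in 96-well format, and next day add 75 ng of capped, tailed effector mRNA and 12.5 ng of each circle. After 48 hours, express firefly/Renilla relative to Flag-MCP wells, aiming for 0.1 or below.

Include a hairpin-free target and watch raw Renilla. Inactive CNOT7 still represses, so it cannot be your negative control. Support is limited to one luciferase system, so verify your own layout, and quantify the circle's junction by RT-qPCR before saying that it is degraded.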